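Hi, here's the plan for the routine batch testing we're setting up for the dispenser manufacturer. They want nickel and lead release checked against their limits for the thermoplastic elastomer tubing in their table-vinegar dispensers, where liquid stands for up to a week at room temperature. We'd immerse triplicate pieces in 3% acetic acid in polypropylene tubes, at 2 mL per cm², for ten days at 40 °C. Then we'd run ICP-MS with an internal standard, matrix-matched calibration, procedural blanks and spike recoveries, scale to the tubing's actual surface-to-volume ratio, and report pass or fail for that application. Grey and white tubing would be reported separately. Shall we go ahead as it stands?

A pass is meaningful provided the test extracts at least as much metal as service would. Table vinegar is usually around 5% acetic acid, so your simulant is more dilute, but the pH differs by only about 0.1 unit. Ten days at 40 °C should outweigh that against a week at room temperature. Immersion exposes cut edges and the outer wall as well, which for single-material tubing is representative or slightly conservative.

The strongest route to a false pass would be exhaustion of the acid, since these elastomers can contain calcium carbonate filler. However, you supply about 1 mmol of acid per cm², enough to dissolve 50 mg of carbonate. Consuming that would require stripping a heavily filled wall to considerable depth, and the much smaller volume of vinegar inside real tubing would be exhausted sooner.

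Scaling could also make a barely measurable concentration matter. Assuming a 4 mm bore, the tubing holds 0.1 mL per cm², so your extract is twenty times more dilute than the liquid in service. An illustrative limit of 10 µg/L becomes 0.5 µg/L, which is within routine ICP-MS capability for both metals. Blanks cover contamination, while the internal standard and spikes cover suppression and recovery. Leached calcium can add an oxide signal at nickel-60, but ordinary collision-cell operation and isotope comparison handle that, and it could not produce a false pass.

Pigments could make the two colours behave differently, and you already report them separately. Fresh tubing also generally gives the highest release, because accessible metal is depleted over successive fillings.

I see little risk of a misleading verdict for this application against the manufacturer's limits. Go ahead as it stands.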